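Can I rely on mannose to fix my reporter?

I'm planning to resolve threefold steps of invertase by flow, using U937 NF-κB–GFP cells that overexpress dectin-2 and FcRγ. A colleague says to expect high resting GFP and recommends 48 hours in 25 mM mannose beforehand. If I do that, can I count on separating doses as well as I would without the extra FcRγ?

No. Mannose lowers resting GFP, though not necessarily completely, and whether it restores dose information is unknown. It also inhibits dectin-2 responses to added ligand.

Despite the brighter signal and lower EC50, extra FcRγ costs you nearly half your channel capacity. Titrate cells with and without it over ten doses, including zero. Bin GFP and find the dose probabilities maximizing H(dose) + H(GFP) − H(dose, GFP), where H = −Σp log₂p. Plot that capacity against 1/N for several subsample sizes N, and go with whichever line has the higher intercept.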